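Silicone sheets are meant to reveal a tissue's pollutant levels by soaking up a share of the chemicals. Unfortunately, they soak up some contaminated fat too, and its cargo is attributed to the silicone. A clean blank sheet cannot show this. Any total can be padded by contributions that arise only in the real sample.

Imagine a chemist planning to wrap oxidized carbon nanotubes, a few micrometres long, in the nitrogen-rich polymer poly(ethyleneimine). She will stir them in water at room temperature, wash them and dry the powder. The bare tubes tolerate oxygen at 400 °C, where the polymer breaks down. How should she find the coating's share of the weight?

She could heat the powder and call the lost weight polymer. But bare tubes would be her clean sheet, and carbon burning from coated ones her uninvited fat. She would claim more coating than she had.

Such tubes probably do burn with their wrapping, and the estimate can be two or three times too large. She should have nitrogen measured by elemental analysis in the powder, the bare tubes and the exact polymer used. Subtracting the bare tubes' nitrogen percentage from each of the other two, then dividing the powder's remainder by the polymer's, gives the fraction that is coating.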